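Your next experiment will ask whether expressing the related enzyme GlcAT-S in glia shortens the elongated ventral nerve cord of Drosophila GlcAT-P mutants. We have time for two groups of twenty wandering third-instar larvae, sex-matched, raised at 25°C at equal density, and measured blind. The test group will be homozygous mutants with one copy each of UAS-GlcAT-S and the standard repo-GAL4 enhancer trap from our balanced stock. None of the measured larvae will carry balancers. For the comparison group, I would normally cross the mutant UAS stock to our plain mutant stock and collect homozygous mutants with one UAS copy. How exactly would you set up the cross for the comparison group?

The proposed comparison larvae would lack both glial GlcAT-S expression and the repo-GAL4 chromosome. With only two groups, either the driver or the UAS insertion must go unmatched, so the choice depends on which is more likely to alter cord length by itself.

The standard driver is an insertion at repo, a gene required for glial differentiation, and may reduce its function. It also produces abundant GAL4 in glia and carries whatever variants have accumulated over the balancer. Because glia help shape and condense the nerve cord, even one copy could modify an already abnormal cord. Against a UAS-only group, that effect could mimic or conceal rescue, and blinding, equal density and excluding balancers would not remove it.

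The UAS insertion could disrupt a neighboring gene or leak, but it has no comparable connection to glial development. Any shortening from leak would also still be rescue by GlcAT-S, although its tissue of origin would be less certain. Matching the driver therefore matters more.

GlcAT-P and repo are both on the third chromosome, so the test cross already requires a recombinant carrying the mutation and the driver. That stock can supply the mothers for both groups, which also matches maternal contributions. Keeping the mutant chromosomes over TM6B, Tb allows larvae with balancers to be recognized.

For the comparison group, cross virgin GlcAT-P repo-GAL4/TM6B, Tb females to plain GlcAT-P/TM6B, Tb males, ideally from the background used to build the mutant UAS stock. Collect twenty non-Tubby wandering larvae, which will be homozygous mutants with one driver copy and no UAS. Run the test cross in parallel with the same type of females and mutant UAS males. This driver-only group should replace the usual UAS-only group, which leaves a real risk of mistaking a driver effect for rescue.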